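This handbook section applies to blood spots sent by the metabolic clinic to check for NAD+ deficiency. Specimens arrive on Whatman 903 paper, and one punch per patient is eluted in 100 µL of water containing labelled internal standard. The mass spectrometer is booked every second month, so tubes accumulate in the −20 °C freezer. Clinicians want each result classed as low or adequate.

Taking these readings at face value could class a deficient patient as adequate. Although NAD+ falls on paper, it can more than double in frozen water eluates.

1. Add 200 µL of acetonitrile to each fresh 100 µL eluate before freezing, because surviving enzymes probably cause the rise. Guanidinium-coated cards also prevent it.
2. Request new specimens for tubes already stored in water, since late solvent cannot reverse the change.
3. Verify that two-month aliquots give 85–115% of their initial concentration, including low specimens, because the effect in patients is not established.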